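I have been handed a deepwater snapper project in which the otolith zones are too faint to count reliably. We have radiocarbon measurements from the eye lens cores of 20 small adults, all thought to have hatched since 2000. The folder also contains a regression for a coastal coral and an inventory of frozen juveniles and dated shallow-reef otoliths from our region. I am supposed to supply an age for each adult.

I could solve the coral equation for birth year, but any difference between that colony and our fish would go straight into every age. On the decline, a high reference gives late births and fish that seem too young. I cannot assume coastal runoff makes it low, and a tight regression does not settle its level.

So I need material of known date first. I will take 25 to 30 archived otolith edges across sites and about three decades, date each to its formation midpoint, and fit a line with 95% prediction intervals. Then I will compare slopes and levels. The coral's age error is approximately −(coral Δ14C − local Δ14C)/|slope|, so each 2 to 3‰ of excess costs about a year.

Lenses need a separate check. Their carbon comes from surface-derived food, which makes them promising at depth, but that does not prove they follow an otolith line. I will test whether lenses from known-age juveniles fall within my intervals. If so, I will estimate age ranges from the local line. Otherwise, I will report the ages as unresolved.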